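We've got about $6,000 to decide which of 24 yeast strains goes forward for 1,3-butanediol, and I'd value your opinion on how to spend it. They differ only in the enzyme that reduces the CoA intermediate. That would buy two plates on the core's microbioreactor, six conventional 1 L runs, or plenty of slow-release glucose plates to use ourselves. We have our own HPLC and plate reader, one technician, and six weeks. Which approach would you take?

I'd screen all 24 in slow-release glucose plates, then confirm two in 1 L runs. Glucose limitation curbs ethanol overflow, better mimicking fed-batch.

- In weeks 1 and 2, run triplicates from matched inocula, including your current strain. Measure butanediol, ethanol, glucose and OD at 72 hours.
- In week 3, retest six from fresh colonies, mixing top producers with healthy strains that roughly match your current titer. Estimate lysate activity by NAD(P)H oxidation at low and high substrate, keeping total screening spending near $1,500.
- In weeks 4 and 5, run the best producer and the least active of the other five in duplicate fed-batches for about $4,000, leaving a week spare. Book those slots now.

The slow pick is a hedge: at fermenter flux, a fast enzyme may make toxic aldehyde faster than cells clear it, which plates can hide. If your enzyme releases no aldehyde, take the top two.

The microbioreactor is better only if pH drift or oxygen limitation makes the plates unreliable. Before screening, spike butanediol into spent medium to check that your HPLC resolves it, especially from ethanol and 2,3-butanediol.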